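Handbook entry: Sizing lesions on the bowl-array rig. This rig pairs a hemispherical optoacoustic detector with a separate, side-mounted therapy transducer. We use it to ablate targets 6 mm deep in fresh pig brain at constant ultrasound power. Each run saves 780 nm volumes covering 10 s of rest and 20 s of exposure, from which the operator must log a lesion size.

At this wavelength, coagulating brain can lose signal while still heating, probably because increased scattering keeps light out. Outlining the brightest voxels can therefore miss the core.

1. Convert each voxel's signal S to (S − B)/B, using its baseline median B, so that traces are comparable.
2. Drop voxels that fall immediately, since they are probably artifacts.
3. Reduce noise by averaging in 0.25–0.5 mm shells of r = √(x² + y² + (z/h)²) around the focus. Here z follows the sideways therapy beam, and h is axial over lateral focal width.
4. Fit A(1 − exp(−t/τ)) to exposure frames only, because cooling also lowers signal.
5. Flag shells that rise above noise and then break off, with R² < 0.95. This interruption is the essential sign of damage, and the innermost downturn marks probable onset.
6. Log (4/3)πhr³ at both edges of the outermost flagged shell, because the boundary is only coarsely located.

Results differ between labs, so confirm the signal's direction and the cutoff against histology on this rig, and check that unexposed tissue stays flat.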